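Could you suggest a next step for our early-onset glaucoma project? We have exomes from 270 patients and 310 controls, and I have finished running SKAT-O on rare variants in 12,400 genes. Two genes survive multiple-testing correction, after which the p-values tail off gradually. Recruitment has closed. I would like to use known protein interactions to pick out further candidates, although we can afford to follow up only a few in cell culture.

Run HotNet2, and take most care over its input, because it picks connected genes from your shortlist and seldom rescues omitted ones. Compute Benjamini–Hochberg q-values across all 12,400 tests and retain network genes below 0.5. You will probably have fewer than 20, in which case use the 20 best-ranked network genes. Their heat, or starting score, is −log p, while the remainder get zero. A 0.05 cutoff sacrifices power and may not run, and local FDR inflection points are erratic. Supplying 50 or 100 genes could leave over half your follow-up candidates spurious.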